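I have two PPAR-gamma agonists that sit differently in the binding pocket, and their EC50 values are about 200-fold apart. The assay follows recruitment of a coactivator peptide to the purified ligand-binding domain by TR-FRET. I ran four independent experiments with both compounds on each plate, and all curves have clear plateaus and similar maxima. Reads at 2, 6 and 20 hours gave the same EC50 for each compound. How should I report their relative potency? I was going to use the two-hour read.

Dividing EC50 values from one read becomes risky when a signal accumulates, as a secreted cellular reporter does, and one agonist acts more slowly than the other. The slower compound can then go on gaining apparent potency, so the answer depends on when you stop. Your signal reflects the complex present at the moment of reading, and both midpoints are unchanged from 2 to 20 hours. The assay has equilibrated, so use the two-hour data as planned.

Within each experiment, subtract the stronger agonist's log10 EC50 from the weaker agonist's. Average the four differences and calculate their standard error. The 95% confidence interval is the mean plus or minus 3.18 standard errors, using the t value for three degrees of freedom. Raise ten to the mean and to each limit to obtain the fold difference and its interval.

Report that single ratio alongside both EC50 values and maxima. Give the protein and peptide concentrations, and describe the result as relative potency for coactivator recruitment. You need no further time course.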